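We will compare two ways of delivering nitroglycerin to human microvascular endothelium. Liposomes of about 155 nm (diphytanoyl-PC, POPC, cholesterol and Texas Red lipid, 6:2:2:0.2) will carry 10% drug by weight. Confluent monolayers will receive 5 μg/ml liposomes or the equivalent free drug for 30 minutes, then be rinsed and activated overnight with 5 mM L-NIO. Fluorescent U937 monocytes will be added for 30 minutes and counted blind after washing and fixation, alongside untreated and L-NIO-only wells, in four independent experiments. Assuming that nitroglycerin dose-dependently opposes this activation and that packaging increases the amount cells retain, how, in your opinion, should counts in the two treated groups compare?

The dose sets the scale of the comparison. At 10% loading, 5 μg/ml of liposomes supplies about 0.5 μg/ml nitroglycerin, or roughly 2 μM, with about 6 μM lipid. After the rinse, only what the cells have retained can act overnight. L-NIO promotes adhesion by inhibiting nitric oxide synthase, whereas nitroglycerin is bioactivated independently of that enzyme, so the inhibitor does not block the rescue.

One possible complication is that the carrier itself changes adhesion. To reverse the ranking, it would have to inflame the cells enough to cancel the benefit of the extra drug, and to mimic that benefit it would need appreciable anti-inflammatory activity. Neutral phosphatidylcholine and cholesterol vesicles are largely inert at a few micromolar, particularly after only 30 minutes, and this formulation contains no cationic lipid or phosphatidylserine. A sizeable effect either way is unlikely. Empty liposomes would confirm the attribution, but their absence does not change the prediction.

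A second possibility is that free drug already gives maximal suppression, leaving no room for improvement. However, a brief, low micromolar pulse of a small, membrane-permeant compound, followed by washout and an overnight challenge, is unlikely to saturate the response.

On the stated assumptions, liposome-treated wells should therefore hold fewer adherent U937 cells than free-drug wells. The expected order is L-NIO alone highest, free nitroglycerin somewhat lower or nearly unchanged, and liposomal nitroglycerin lower again, towards the untreated baseline. The size of the gap will depend on how much extra drug is retained.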